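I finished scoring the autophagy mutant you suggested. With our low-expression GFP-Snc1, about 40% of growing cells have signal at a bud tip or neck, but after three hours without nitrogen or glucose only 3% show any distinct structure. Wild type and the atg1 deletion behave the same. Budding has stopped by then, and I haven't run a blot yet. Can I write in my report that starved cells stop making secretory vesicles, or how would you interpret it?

No, that would go beyond your data. You scored where Snc1 is concentrated, and individual secretory vesicles are generally too faint and mobile to see this way. I would consider four explanations, in this order.

1. Snc1 is missing compartments that are still there. At low expression, GFP-Snc1 becomes diffuse in nearly all acetate-starved cells, while its paralog Snc2 stays bright on a remodeled trans-Golgi network. Other starvation media may differ, so compare both in yours.
2. Secretion is no longer polarized. Without buds, there is no tip or neck where vesicles gather, and glucose withdrawal rapidly depolarizes actin. Vesicle production may fall too, but dispersed vesicles would look the same.
3. The reporter has become too dim. Glucose starvation acidifies the cytosol, reducing GFP fluorescence, and suppresses new protein synthesis.
4. The reporter has been degraded. Snc1 can reach the vacuole through endosomes without Atg1, so your mutant result shows only that the change does not require Atg1-dependent autophagy.

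For the report, you could write, "GFP-Snc1 was concentrated at the bud tip or neck in about 40% of growing cells. After three hours of starvation, budding had ceased and only 3% showed any distinct structure. Wild-type and atg1Δ cells behaved similarly. This Atg1-independent loss of localized signal may be specific to Snc1 and does not establish that vesicle production stops. Reduced reporter abundance or fluorescence has not been excluded." Those percentages use different criteria, so rescore both conditions for both categories if you can, and give the numbers of cells and cultures.

Next, image GFP-Snc2 expressed from the same promoter, looking for a few enlarged puncta. Identify them with an integral membrane marker such as Drs2-3xmCherry or tagged Tlg2, because starvation can release peripheral Golgi proteins.

Also run the anti-GFP blot on both Snc1 strains at zero and three hours, loading equal cell numbers with a total protein stain. Persistent full-length protein favors dispersal or dimming, whereas its loss with increased free GFP indicates vacuolar degradation. For a quick microscope check, return starved cells to complete glucose medium containing 100 µg/mL cycloheximide. Signal returning within minutes means the reporter was still there. Keep exposures identical and include untagged cells.

To test vesicle production itself, you could use electron microscopy to ask whether starved sec6-4 cells still accumulate vesicles at 37°C, with fed cells as the positive control. Your report can stand without that experiment.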